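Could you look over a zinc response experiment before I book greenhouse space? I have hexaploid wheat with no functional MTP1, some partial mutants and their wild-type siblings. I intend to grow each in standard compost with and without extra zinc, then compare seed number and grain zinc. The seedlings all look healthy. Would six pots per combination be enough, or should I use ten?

First change your baseline: wash all compost off the seedlings' roots and transplant them, siblings included, into equal volumes of sand and perlite. Until maturity, supply an otherwise complete nutrient solution with 0.005 µM ZnSO₄, at pH 5.8, three times each week.

Full knockouts cannot retain surplus zinc in their nodes, so even unsupplemented compost can leave them wholly male- and female-sterile. Ten pots would give you no more grain than six. Halving soil zinc restores height without restoring selfed seed.

Next, pilot rising zinc doses in the same medium, because the fertility threshold is unknown. Shortly before anthesis, look for pollen that blackens in iodine. If it is starchless, assay anther zinc before altering the solution. Values beyond roughly 230 mg/kg point to toxicity.

Use any knockouts left in compost for height, pollen viability, and node and floral zinc. Your partial mutants can provide grain there, though enrichment may appear only with added zinc.

Support for this rescue is narrow, so let the pilot confirm it in your cultivar before settling replication.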